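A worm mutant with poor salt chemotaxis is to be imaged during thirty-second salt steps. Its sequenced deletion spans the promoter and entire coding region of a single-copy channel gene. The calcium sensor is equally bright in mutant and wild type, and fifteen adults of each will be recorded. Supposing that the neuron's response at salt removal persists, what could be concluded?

A response surviving in a supposedly inactive system raises the question of whether it was ever inactive. A plasmid designed for T7 polymerase can yield protein without it, possibly through transcription by the host's enzyme. Promoter mutants invite similar doubt: AFD's late CO2 rise is enhanced in tax-2(p694) yet absent in a null, although the reason is unresolved.

Leftover expression, however, needs something to express. This deletion takes every coding base, so the mutant is already the true null against which a promoter allele would be judged.

The ordinary reading therefore stands, and no second allele is needed to establish absence. Compare the removal response with mock switches and wild type, and report that it can occur without this channel, which points to another pathway.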